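Mincing and pipetting frozen shrimp hepatopancreas without detergent gives smooth, round nuclei, enough to load several thousand for single-nucleus RNA sequencing. Bench experience is that the usual extraction with Tween-20 leaves them too degraded to use. Your best bet is to omit the detergent.

This is not a like-for-like comparison, because the experience comes from separate preparations that may differ in more than detergent. One possible explanation is that freezing and thawing already frees the nuclei, exposing them to Tween-20. The damage could instead come from the tissue's digestive enzymes, rough handling or poor samples, so work quickly and keep everything cold.

Prepare a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. For mincing buffer, combine 2 mL of stock, 20 µL of 2% BSA and 1.86 mL of nuclease-free water. For wash buffer, dilute the stock with an equal volume of nuclease-free water and add RNase inhibitor to 40 U/mL. These amounts and the timings below are workable, though not shown to be the best.

Move 10–50 mg of tissue straight from dry ice into 1 mL of mincing buffer on ice. Mince finely with spring scissors for one minute, then pipette for 30 seconds with a P1000 and 30 seconds with a P200. Filter through 40 µm and then 20 µm strainers. Rinse the well and strainers with 1 mL of mincing buffer, and add 3 mL of wash buffer. Centrifuge at 500 g for five minutes at 4°C, and resuspend in 20 µL of wash buffer per milligram of starting tissue.

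Stain an aliquot with trypan blue and look for smooth, intact outlines. Expect moderate debris, which need not block the chip. Good-looking nuclei can still give an unusable library, and a usable one may show only a few hundred genes per nucleus.

If your samples are irreplaceable, first split spare frozen tissue from two or three animals, process it identically with and without the standard 0.03% Tween-20, and count intact nuclei per milligram. Use detergent only if it does at least as well, and check RNA quality and a small sequencing run before committing the rest.

This guidance applies to snap-frozen hepatopancreas from healthy adult Litopenaeus vannamei. Check before relying on it in other species or tissues, where detergent remains the usual choice even for frozen samples.

By default, thaw frozen hepatopancreas directly in cold, detergent-free buffer, disrupt it for about two minutes, strain it twice, and keep spare samples to replace failed libraries.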